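A hasty reader, seeing a mutant cytokine barely bind one purified receptor chain, would conclude that it cannot bind cells. Yet it may bind them well, probably because a second chain of the receptor catches it. Failure against one component can say little about the complete assembly, where other parts contribute.

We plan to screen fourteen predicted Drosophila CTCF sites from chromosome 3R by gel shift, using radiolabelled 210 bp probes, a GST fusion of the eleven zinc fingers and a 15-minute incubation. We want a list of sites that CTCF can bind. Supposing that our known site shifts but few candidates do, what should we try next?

The fingers correspond to the lone receptor chain, and intact CTCF to the complete receptor, so the list risks being too short. Here the absent material belongs to the same polypeptide and must be restored by cloning. Whether it adds contacts or improves folding is unsettled, but the fingers do miss sites that full-length protein shifts.

1. Mark every fingers-only negative as inconclusive.
2. Express the entire coding sequence as a GST fusion in E. coli, which yields active protein. Confirm that it is intact, near 120 kDa, and try cooler induction if it degrades.
3. Retest from 0.2 µg, including GST alone, the known site and an unrelated probe.
4. With clean controls, accept sites shifted only by full-length protein. Reject only those unshifted across a full-length titration that shifts the known site.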